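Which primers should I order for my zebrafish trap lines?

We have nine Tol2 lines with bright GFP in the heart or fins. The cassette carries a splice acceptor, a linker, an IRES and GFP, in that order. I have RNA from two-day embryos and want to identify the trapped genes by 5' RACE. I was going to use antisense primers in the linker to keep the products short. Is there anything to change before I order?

Best answer: Move all three primers into GFP. A host exon can skip your intended acceptor and join a cryptic one just ahead of the reporter, discarding both linker and IRES. Such fish can still glow brightly, but linker primers would recover nothing, or only a rare isoform that happens to match your map. Any message that makes GFP must contain its coding sequence.

Counting from the start codon, try bases 200–300 for reverse transcription, 120–180 for outer PCR and 50–100 for inner PCR. Avoid stretches shared with other fluorescent markers in the fish.

Sequence the products, including any that look too small. Follow each sequence upstream from GFP until it leaves the cassette, then map only the remainder to the genome. The breakpoint should follow an AG in your plasmid and meet a host splice donor. Use flanking genomic PCR to confirm a correctly oriented insertion downstream of that donor.

Evidence for this bypass is narrow, and the primer positions are reasoned starting points. Your own junctions will show whether your cassette does it.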